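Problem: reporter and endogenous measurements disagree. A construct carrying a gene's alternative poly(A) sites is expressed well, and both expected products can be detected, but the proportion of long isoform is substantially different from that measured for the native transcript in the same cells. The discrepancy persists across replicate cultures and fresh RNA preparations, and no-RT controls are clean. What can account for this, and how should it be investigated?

Most likely the construct lacks some of the native context. Poly(A) site choice depends on downstream elements, spacing, terminal intron splicing and transcription rate, and a strong vector poly(A) signal can capture readthrough that then scores as long isoform. Restore the full UTR, several hundred bases of genomic sequence beyond the distal site and, if necessary, the last intron.

Overexpression is the next candidate, since abundant transcripts can titrate processing factors, miRNAs or RNA-binding proteins. The remedy is less DNA, a weaker promoter or single-copy integration. If the construct is transiently transfected, that may itself matter, possibly because cleavage is coupled to transcription and a plasmid lacks normal chromatin. Lowering the dose need not fix this. Differential decay is also plausible, because steady-state ratios reflect stability as well as cleavage, and a different coding sequence or an intron downstream of the stop codon can change it.

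Begin with reporter-specific 3′ RACE and sequence the products to confirm the ends and exclude cryptic splicing or internal priming. Check both assays against known mixtures of long and short templates, as different primers can produce a reproducible bias. In parallel, titrate the construct over a tenfold to hundredfold range with total DNA constant. Convergence at low dose implicates overexpression.

If the gap remains, compare RNA labelled with 4-thiouridine for 10 to 15 minutes. Agreement in new RNA points to stability, whereas disagreement points to processing. In that case, integrate the same construct, for example with piggyBac, and remeasure once free plasmid has cleared. Should added context and integration fail to help, test the sites by editing the endogenous locus.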